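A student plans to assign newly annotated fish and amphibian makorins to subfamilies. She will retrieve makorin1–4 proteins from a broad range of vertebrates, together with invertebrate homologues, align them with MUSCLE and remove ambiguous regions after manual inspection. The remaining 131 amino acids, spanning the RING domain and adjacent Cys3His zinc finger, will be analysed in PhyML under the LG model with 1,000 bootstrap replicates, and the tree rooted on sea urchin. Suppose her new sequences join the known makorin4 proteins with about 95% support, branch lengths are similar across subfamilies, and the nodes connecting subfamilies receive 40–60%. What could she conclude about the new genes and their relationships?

Let's follow the sequences from the database to the tree. We start with all four subfamilies across many vertebrates, so each new protein has a fair chance of finding its true relatives. We then align and trim, leaving behind the variable regions and the other zinc fingers. What survives is 131 positions from the RING domain and its neighbouring finger, and the invariant zinc ligands among them say little about branching. Could that loss create a false group? We would need the retained segment to have a different history from the rest of the gene, through gene conversion for example, and nothing here suggests that. The likelier cost is resolution at deep nodes, which is just where we see weak support.

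Next we pass those columns to PhyML. Might the grouping reflect our choice of method? Bootstrapping only resamples the columns, so a systematic bias could earn high support. But to overturn 95%, we would need a substantial misleading signal, most plausibly fast-evolving lineages attracting one another. Similar branch lengths make that unlikely, and LG is a reasonable model for these proteins. Another method could easily rearrange the nodes at 40–60%, but it would probably keep the makorin4 group.

Finally, we root on sea urchin. A distant outgroup can attach in the wrong place on a short alignment, which affects which subfamily appears to split first. It would have to fall within the makorin4 group to disturb the assignment, and we have no sign of that.

So she can conclude that the new fish and amphibian genes belong to the makorin4 subfamily, with strong support. She cannot say which subfamily is its closest relative or in what order the duplications occurred, and should draw those nodes as unresolved. Conserved neighbouring genes would add independent support for orthology, but her assignment stands on the tree as planned.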